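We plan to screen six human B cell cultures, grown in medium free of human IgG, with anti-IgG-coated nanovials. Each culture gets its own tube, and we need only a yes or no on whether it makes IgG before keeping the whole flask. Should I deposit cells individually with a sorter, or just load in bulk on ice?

Best answer: Bulk loading does let a product wander from its maker and stick elsewhere, which makes producers seem more numerous. Plasma cells release IgG even on ice, so some non-secretors may well end up in positive nanovials. Anyone counting or sorting secretors should add soluble anti-IgG first and wash it out before warming.

But that error changes a conclusion only if it matters which cell made the antibody. Your unit is the flask. The medium supplies no human IgG and the cultures never mix, so even misplaced antibody came from the culture being tested. Transfer cannot turn a culture that makes none into a positive.

Load in bulk, without blocker. Rinse, collect for about 30 minutes at 37 °C, stain, and compare with nanovials given medium alone. Record one yes or no per culture.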